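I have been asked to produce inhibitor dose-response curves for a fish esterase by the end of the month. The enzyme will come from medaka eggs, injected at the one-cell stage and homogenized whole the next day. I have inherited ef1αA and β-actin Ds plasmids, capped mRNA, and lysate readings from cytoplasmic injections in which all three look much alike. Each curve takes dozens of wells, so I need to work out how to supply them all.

The curves depend on plentiful enzyme, and those readings cannot choose my construct. All three roughly tie in cytoplasm, but only ef1αA gains substantially in yolk, which my homogenate includes. I will therefore inject the yolk with 2–4 nL of ef1αA Ds plasmid (10 ng/µL) plus Ac mRNA (100 ng/µL), harvesting after one day at 28°C. I expect about 3.5 times the cytoplasmic activity, or threefold per injected egg after extra deaths. That estimate rests on one reporter, so I will compare esterase activity from both sites before scheduling the curves.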